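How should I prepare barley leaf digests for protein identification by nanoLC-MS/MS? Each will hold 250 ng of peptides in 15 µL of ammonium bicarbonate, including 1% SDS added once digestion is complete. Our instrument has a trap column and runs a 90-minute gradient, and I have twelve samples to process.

**Best answer:** People will worry about SDS inactivating the protease, but yours goes in after digestion.

A closer concern is that a preparation ingredient could follow the sample into the detector, where leftovers can stifle the signal. In nanopore sequencing, blood culture extracts treated to remove human cells can disable the pores, probably through carryover. Your equivalent would be residual detergent shortening the protein list.

That requires clean-up to leave too much for the amount of peptide present. It probably explains why 1% SDS costs about three quarters of identifications at 10 ng, where 0.01–0.1% mixed-length polyethylene glycol is the better additive. But you have 250 ng, and at that input ordinary SP2 bead clean-up handles even 5% SDS.

So use SP2 as usual. Add 6 µL of carboxylate magnetic beads (50 µg/µL) and 399 µL of acetonitrile. Mix, stand for five minutes, magnetize and discard the liquid. Wash twice with 500 µL of acetonitrile, and elute twice with 54 µL of 2% acetonitrile. Centrifuge, then concentrate and acidify the supernatant for injection.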